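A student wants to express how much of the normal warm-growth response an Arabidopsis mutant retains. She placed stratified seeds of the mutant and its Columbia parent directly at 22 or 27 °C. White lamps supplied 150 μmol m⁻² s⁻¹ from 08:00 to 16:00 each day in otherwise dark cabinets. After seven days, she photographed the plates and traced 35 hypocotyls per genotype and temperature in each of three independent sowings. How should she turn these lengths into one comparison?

A final hypocotyl length consists of the growth that would have occurred in the cool plus whatever warmth added. Comparing genotypes means dividing one proportional addition by another, which works only when the wild-type addition is well above the noise.

That requirement depends jointly on intensity, schedule and day length. It fails when seedlings are warmed from germination in continuous light or long days at around 100 μmol m⁻² s⁻¹, because CRY1 masks most of their response. The remedies there are dimming to about 10 or providing four cool days before four warm ones. Either also moves the percent response of *cry1* from above wild type's to below it.

Her lamps, however, run for eight hours. With sixteen-hour nights, wild type can roughly triple in length with warmth, even from germination at 150. She can keep her design and use the ordinary calculation.

1. Within each sowing, average the lengths for each genotype to obtain L22 and L27. Her sampling meets the requirement of at least 30 seedlings per group and three biological replicates.

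2. Write the warm length as L27 = L22 × (1 + P/100), where P is the percent increase. Rearranging gives P = 100 × (L27 − L22)/L22.

3. Read wild type's P as the routine positive control. Day-length effects vary between setups, so her own value is the proper reference.

4. If the mutant retains a fraction R of that response, then P(mutant) = R × P(wild type). Therefore, R = P(mutant)/P(wild type). A value of one means an equal proportional response, and zero means none.

5. Calculate R for each sowing, and report its mean and spread alongside the absolute lengths. Since L22 is a denominator, a tall cool-grown mutant scores lower for the same added millimeters.

The mean R is the comparison she wants, and her existing photographs supply it.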